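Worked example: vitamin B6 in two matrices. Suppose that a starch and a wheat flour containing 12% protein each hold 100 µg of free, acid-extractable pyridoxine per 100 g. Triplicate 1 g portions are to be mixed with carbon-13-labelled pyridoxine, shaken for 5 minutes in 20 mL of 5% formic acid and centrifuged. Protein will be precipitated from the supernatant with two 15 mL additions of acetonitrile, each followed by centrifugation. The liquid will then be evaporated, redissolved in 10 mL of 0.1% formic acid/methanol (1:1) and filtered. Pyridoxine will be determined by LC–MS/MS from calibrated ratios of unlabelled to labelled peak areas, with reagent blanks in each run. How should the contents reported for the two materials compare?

Each 1 g portion contains 1 µg of pyridoxine, giving about 100 ng/mL in the final 10 mL before losses, which is comfortably measurable by LC–MS/MS. The relevant difference is that the flour brings about 120 mg of protein, while the starch brings almost none.

I wonder first whether the discarded protein could carry vitamin with it. Pyridoxal and its phosphate can bind protein through their aldehyde groups, but pyridoxine has no aldehyde, and here it is specified as free and acid-extractable. Some liquid will be trapped in the pellets, but the labelled pyridoxine was added beforehand and will be lost in the same proportion. Even losing half the extract would leave the ratio unchanged. A bias would require native pyridoxine to stay apart from the label, which is unlikely for a small, soluble molecule in a fine powder shaken with acid.

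I also expect the flour extract might suppress ionisation more. However, the carbon-13 standard coelutes with the analyte and is suppressed equally, so this would matter only if the peaks became too small to integrate reliably. That is unlikely at this concentration.

I therefore expect both materials to be reported at about 100 µg per 100 g, agreeing within ordinary analytical scatter. The flour may give smaller absolute peak areas, but its protein should not lower the calculated content.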